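Can a label interfere with a group that it never modifies? Mass tags leave a peptide's phosphates intact, yet tagged phosphopeptides can slip through enrichment tips that retain untagged ones, for reasons still uncertain. Whatever is attached for detection becomes part of the molecule being captured.

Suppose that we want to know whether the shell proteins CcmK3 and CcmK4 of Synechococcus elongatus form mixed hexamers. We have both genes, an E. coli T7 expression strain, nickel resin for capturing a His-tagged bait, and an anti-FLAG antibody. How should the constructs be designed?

Here too, labelled molecules must represent native ones, and an appendage can disturb contacts while leaving the binding surface chemically intact. The tags correspond to the mass labels, and co-purification to retention on the tip, so an unlucky design could make compatible subunits seem incompatible.

The adjustable variable here is tag position. In Synechocystis, N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 works well, whereas C-terminally tagged CcmK4 appears to be proteolysed and same-end tagging weakens the signal. That preference may not transfer between species. Co-express all four combinations of positions, alongside His-tagged and FLAG-tagged copies of the bait to show what efficient mixing looks like. Adopt the one giving intact, abundant bait and the strongest partner band.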